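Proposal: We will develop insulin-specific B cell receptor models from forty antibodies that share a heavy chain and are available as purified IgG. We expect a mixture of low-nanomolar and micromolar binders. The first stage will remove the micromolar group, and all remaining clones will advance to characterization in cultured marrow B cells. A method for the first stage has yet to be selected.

Review: Screening the available protein would mean judging candidates in one format for service in another, where near neighbors can trade ranks. Indeed, anti-insulin IgGs a fewfold apart by SPR can reverse order as membrane receptors, though the cause is unknown.

To lose a good clone that way, however, the screen would have to choose between close affinities. This stage separates groups lying a hundredfold or more apart and keeps every nanomolar binder. Such coarse sorting is a sound use of SPR.

I recommend capturing each IgG on the chip, running an insulin concentration series with ordinary reference subtraction, and dropping the micromolar clones as proposed.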